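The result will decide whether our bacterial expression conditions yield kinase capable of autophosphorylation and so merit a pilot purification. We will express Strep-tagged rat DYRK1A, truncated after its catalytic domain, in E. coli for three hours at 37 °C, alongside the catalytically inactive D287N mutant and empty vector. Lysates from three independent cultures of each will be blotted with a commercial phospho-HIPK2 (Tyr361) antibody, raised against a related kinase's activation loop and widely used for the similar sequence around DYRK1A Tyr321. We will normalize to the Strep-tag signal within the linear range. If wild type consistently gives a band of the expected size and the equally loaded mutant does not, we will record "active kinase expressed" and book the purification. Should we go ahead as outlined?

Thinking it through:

DYRK1A phosphorylates its own Tyr321 in cis during or shortly after folding, and it needs no upstream kinase. That residue lies within the catalytic domain, so the truncation retains it. Expression at 37 °C could send some protein into inclusion bodies, but phosphorylation requires a working active site, so a positive signal would mean that some kinase had folded. How much can be recovered in soluble form is a question for the pilot purification.

The antibody was raised against another kinase, which raises the risk of a missing or misleading band. However, HIPK2 and DYRK1A have closely similar activation loops, and this cross-reactivity is already in routine use. If the antibody also recognized the unphosphorylated loop, equally loaded D287N would give a band. If it recognized a bacterial protein of similar size, empty vector would show one. Neither failure would satisfy the decision rule.

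E. coli does have tyrosine kinases of its own, so the phosphate could in principle come from the host. The mutant retains Tyr321 and encounters the same enzymes, so host phosphorylation should appear there too. A blank mutant lane could instead reflect poor expression or degradation, but the Strep-tag signal, read within its linear range, would expose that. Three independent cultures make a chance loading or transfer fault an unlikely explanation.

There is also the question of what the band proves. Phosphotyrosine records a past catalytic event, and it gives neither the fraction of molecules modified nor their activity toward other substrates. That would matter for a claim about specific activity. Here the decision is only whether the conditions yield kinase capable of autophosphorylation, which is the event the blot detects.

None of these concerns undermines the decision, and a reproducible band confined to wild type would very probably reflect true autophosphorylation. Go ahead as outlined, and book the purification if that pattern appears.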